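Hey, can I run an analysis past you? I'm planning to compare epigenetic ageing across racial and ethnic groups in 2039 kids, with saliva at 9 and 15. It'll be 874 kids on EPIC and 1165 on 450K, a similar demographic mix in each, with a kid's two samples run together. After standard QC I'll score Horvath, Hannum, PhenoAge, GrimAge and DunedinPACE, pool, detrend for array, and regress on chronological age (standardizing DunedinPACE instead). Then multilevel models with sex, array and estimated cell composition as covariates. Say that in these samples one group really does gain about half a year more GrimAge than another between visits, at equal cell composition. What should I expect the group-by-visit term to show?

The term I'm thinking about is a difference between groups in within-child change, so I want to know which errors survive both subtractions.

My first concern is the two arrays. They can give different clock values, partly because some probes are missing or behave differently. But each child's samples are run together, so a constant array or batch offset cancels from that child's change. An array difference in scale wouldn't cancel, although with a similar demographic mix on both platforms it would mostly rescale the effect. If one array compressed differences by 10 to 20%, the pooled half year would move by only roughly 0.02 to 0.06 years. To manufacture or erase the effect would take a much larger, group-specific distortion of change, which I have no reason to expect. Fitting each array separately is an easy check.

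I also consider that GrimAge was trained on adult blood, while this is children's saliva, with a varying mix of epithelial cells and leukocytes. That limits what the score says about health. However, the difference you've specified is already in these samples' GrimAge at equal cell composition, and your model adjusts for composition. Provided those estimates are saliva-appropriate and entered for each sample, the leftover error should be modest. Regressing on chronological age then removes the shared trend while retaining one group's departure from it.

I'd expect a group-by-visit coefficient of about +0.5 years for the faster group relative to the other, with visit coded 0 and 1, or about 0.08 per year if you code elapsed time. Whether its interval excludes zero depends on group sizes and the noise in change scores. The other clocks needn't show the same difference, and DunedinPACE will be in standard deviation units.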